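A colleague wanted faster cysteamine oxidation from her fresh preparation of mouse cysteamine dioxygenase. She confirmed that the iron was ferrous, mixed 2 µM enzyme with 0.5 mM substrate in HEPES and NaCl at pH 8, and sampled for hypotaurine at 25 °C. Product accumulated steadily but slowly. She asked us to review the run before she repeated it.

Most people would add more enzyme, which spends protein while leaving it underactive. She should instead make the same buffer with 55% glycerol by volume, counting any from her stock, and aerate gently. At her substrate concentration, she can expect around sevenfold acceleration, probably because glycerol encourages productive bidentate binding at the iron. The customary 5 or 10% offers little, and sucrose, PEG-200 or bovine serum albumin would slow the reaction. As the evidence is sparse, she should check hypotaurine rates at 0, 40 and 55% with matched standards, then hold the best percentage constant.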